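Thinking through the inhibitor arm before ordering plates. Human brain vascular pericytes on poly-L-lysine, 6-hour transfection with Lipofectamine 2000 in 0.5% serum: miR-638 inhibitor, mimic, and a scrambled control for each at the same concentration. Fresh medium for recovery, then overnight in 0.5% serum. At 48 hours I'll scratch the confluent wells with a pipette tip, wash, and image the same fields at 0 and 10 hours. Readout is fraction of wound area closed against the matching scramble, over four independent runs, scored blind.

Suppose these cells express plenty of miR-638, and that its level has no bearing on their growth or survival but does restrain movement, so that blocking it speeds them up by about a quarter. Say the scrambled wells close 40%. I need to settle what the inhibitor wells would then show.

Over a short scratch assay, the area covered is roughly proportional to the speed of the advancing edges, provided the starting wounds are similar in width and the edges have not met. At 40% closure there is ample room for a faster group, so the question is whether anything else separates the inhibitor wells from their scramble.

The main candidate is cell number. Lipofectamine 2000 in low serum can stress primary pericytes, and a thinner or damaged monolayer closes more slowly. However, the matching scramble receives the same lipid, oligonucleotide concentration and starvation, so that burden is already included in its 40%. By the stated assumption, miR-638 itself affects neither growth nor survival. Erasing the gain would require toxicity peculiar to the inhibitor sequence, sufficient to slow closure by about a fifth in wells that are still confluent when scratched. Nothing here suggests that. Division should also contribute little over 10 hours after serum starvation, and should do so equally in both groups.

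A second consideration is whether inhibition is in force during the assay. The target is abundant, so there is repression to relieve, and chemically stabilised inhibitors generally remain active for several days, particularly in slowly dividing cells. The window from 48 to 58 hours allows time for target proteins to rise and is unlikely to outlast the inhibitor. Very poor delivery would shrink the effect, but this is a routine way to deliver small oligonucleotides, and there is no particular reason to expect it to fail.

The inhibitor wells should therefore close about 50% of the wound at 10 hours, since 40% multiplied by 1.25 is 50%. That is 10 percentage points above the matching scramble, and under these assumptions it can be read as faster migration. The arm can go ahead as planned.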